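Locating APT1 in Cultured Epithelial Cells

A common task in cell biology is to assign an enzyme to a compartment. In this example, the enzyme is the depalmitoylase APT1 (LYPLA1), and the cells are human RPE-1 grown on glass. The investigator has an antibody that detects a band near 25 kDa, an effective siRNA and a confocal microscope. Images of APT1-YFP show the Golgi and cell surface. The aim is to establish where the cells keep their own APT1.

The decisive choice is to use denaturing antigen retrieval in place of permeabilization. Gentle detergent seems appropriate for a lipid-anchored enzyme, but it can leave endogenous APT1 invisible. The epitope is probably masked, so changing from Triton to saponin is unlikely to help. Nor should conditions be tuned to reproduce the YFP images. That distribution appears to be caused by the bulky tag, and the native protein is mostly mitochondrial.

1. Fix with 3% paraformaldehyde at 37°C for 20 minutes.
2. Rinse three times with PBS, quench for 10 minutes with 50 mM ammonium chloride, and rinse three times again.
3. Cover with 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, for 30 minutes. Room temperature is a reasonable choice.
4. Heat at 95°C for 5 minutes with the coverslips fully immersed.
5. Allow to cool, and clear the SDS with three or more PBS washes.
6. Block overnight with 0.5% BSA in PBS, ideally at 4°C.
7. Incubate with primary and then secondary antibody, each for 30 minutes at room temperature and each followed by three washes.

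Experience with this procedure varies among laboratories, and its validation is narrow, so test it with your own antibody. Process control and siRNA-treated cells both by retrieval and with 0.1% Triton X-100 for 5 minutes. Adopt the treatment whose staining vanishes on knockdown. Bright staining of transfected cells is no proof of sufficient sensitivity.

Inspect the coverslips for cell loss and distorted organelles, and verify that TOM20 and GM130 still stain, using antibodies from compatible hosts. For independent support, purify mitochondria on a gradient and look for APT1 enrichment with TOM20 as tubulin and GM130 are depleted. Equally loaded lanes show enrichment only, not the mitochondrial share of total APT1. Finally, retrieval may extract soluble protein, so a dark cytosol does not rule out a pool there.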